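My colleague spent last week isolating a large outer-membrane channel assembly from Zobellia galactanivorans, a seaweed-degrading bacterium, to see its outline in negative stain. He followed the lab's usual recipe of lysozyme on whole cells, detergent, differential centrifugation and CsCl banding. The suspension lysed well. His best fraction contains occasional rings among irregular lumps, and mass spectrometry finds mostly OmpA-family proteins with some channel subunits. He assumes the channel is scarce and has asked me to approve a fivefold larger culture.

He should apply lysozyme to the pellet obtained after detergent extraction, and then sediment the channel again, before growing more cells. Good lysis does not show that the wall was fully digested. Leftover peptidoglycan can apparently hold OmpA-family proteins in clusters that pellet and band with large assemblies. A bigger culture would multiply the clusters along with the channel.

I recommend extracting washed cells on ice with 1% dodecyl maltoside, clearing at 10,000 × g, and collecting particles at about 140,000 × g for 40 minutes. That pellet goes into 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme for 15 minutes at 37 °C. A second high-speed spin should bring down the channel while the detached proteins remain above it. CsCl banding follows.

The evidence comes from just one species, and timing was not isolated from other protocol changes. He should therefore process one batch both ways and check whether channel subunits become the major bands.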